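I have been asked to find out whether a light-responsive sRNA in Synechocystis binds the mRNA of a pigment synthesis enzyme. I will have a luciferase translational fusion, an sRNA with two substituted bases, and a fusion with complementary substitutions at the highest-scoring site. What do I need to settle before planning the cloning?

I need a plan for failed rescue. In E. coli, one overproduced OxyS mutant pairs directly with nusG reporters yet represses only after two matching sites are changed. Whether my sRNA behaves similarly is unknown. If my mutant accumulates without rescuing, I'll scan nearby, including upstream of the ribosome-binding site, for another match to the mutated segment. Given one, I'll compare unaltered, both singly compensated and doubly compensated fusions, testing each sRNA against that fusion's empty-vector control. If any altered fusion switches from wild-type-only to mutant-only repression, I'll call the pairing direct.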